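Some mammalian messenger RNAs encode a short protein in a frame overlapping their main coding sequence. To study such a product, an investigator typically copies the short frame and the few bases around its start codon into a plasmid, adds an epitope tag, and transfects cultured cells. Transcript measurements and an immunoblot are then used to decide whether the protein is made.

A blank blot cannot settle that question. Sequence well upstream can promote initiation enough to offset its own AUGs, and removing it can let ribosomes pass the intended start. Therefore, compare protein and mRNA from three designs: the minimal insert, one with the entire native leader, and one with that leader's AUGs mutated. Use cells and the intended delivery method, because a gain with DNA may dwindle with mRNA and turn into a loss in cell-free translation. How widely this occurs is unknown, and many short frames need no such help.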